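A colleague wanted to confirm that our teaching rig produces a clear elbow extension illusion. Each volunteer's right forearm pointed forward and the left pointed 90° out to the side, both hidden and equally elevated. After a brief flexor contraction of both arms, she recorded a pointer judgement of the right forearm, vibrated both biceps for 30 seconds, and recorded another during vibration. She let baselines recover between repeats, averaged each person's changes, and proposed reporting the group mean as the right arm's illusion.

Her analysis is appropriate. Vibration of the second arm becomes a concern when the forearms lie parallel in front of the body. It then lessens the judged arm's illusion by around 2–3°, even when the answer is given with a pointer, probably because the brain compares signals from aligned limbs. Here the left forearm was turned out at a right angle throughout. Any influence remaining in that position should be far too small to affect whether the rig gives a clear illusion, so she needs no correction or additional conditions.

She should proceed as proposed. With angles measured above horizontal, she subtracts the judgement during vibration from the preceding baseline, so that positive values mean perceived extension. She then averages the repeats within each volunteer and reports the group mean with a confidence interval based on the number of volunteers. The initial contraction standardised spindle history, and waiting for baseline recovery dealt with carry-over. Her write-up should give the vibration settings and both arm positions so that the class can reproduce the arrangement.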